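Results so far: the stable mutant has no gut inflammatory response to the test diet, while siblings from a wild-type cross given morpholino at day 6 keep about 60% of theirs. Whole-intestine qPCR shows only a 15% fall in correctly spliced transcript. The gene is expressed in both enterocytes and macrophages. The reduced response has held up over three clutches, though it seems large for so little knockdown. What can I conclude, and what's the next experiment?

You can conclude that the gene is probably required for the response, and the morpholino gives provisional support for a role after early development. You can't yet be sure which cell type matters.

My best bet is that whole-intestine qPCR is hiding stronger knockdown in a small population. If you gave unmodified morpholino by bath or gavage, that points to the lysosome-rich enterocytes of the mid-intestine. They take it up from the lumen by pinocytosis, while macrophages appear to get little or none. The remaining 60% could reflect partial knockdown or cells the oligo never reached, so macrophages may still contribute. The alternative is an oligo side effect, which would also reproduce across three clutches. A 15% change is close to qPCR noise, too.

Next, repeat with fluorescein-tagged morpholino, pool 50 to 100 intestines and sort the positive cells straight into lysis buffer. Measure correct and mis-spliced transcript at the time of the diet challenge, against tagged-control cells. Sort macrophages and the remaining enterocytes too, using red reporters for mpeg1 and cldn15la, to check that they are spared. Clear knockdown in one fraction identifies your candidate, while weak knockdown everywhere points towards an off-target effect.

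Alongside that, test a second, non-overlapping morpholino, check intake with fluorescent microspheres in the food, and count gut macrophages, since losing them could itself blunt the response. The mutant can't serve as the usual specificity control because it has no response left to reduce.

The decisive follow-up is to restore the gene in each cell type in the mutant, starting with enterocytes, or knock it out in each if rescue proves impractical.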